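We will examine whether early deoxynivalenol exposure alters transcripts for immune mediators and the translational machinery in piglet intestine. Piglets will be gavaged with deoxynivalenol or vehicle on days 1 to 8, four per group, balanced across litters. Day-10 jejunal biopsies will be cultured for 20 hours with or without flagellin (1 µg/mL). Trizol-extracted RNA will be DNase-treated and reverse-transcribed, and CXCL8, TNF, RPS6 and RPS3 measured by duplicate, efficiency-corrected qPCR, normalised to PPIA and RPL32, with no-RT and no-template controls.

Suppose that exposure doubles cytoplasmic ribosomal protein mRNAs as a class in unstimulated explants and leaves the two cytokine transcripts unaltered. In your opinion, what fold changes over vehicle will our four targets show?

The true changes are twofold for RPS6 and RPS3 and none for CXCL8 and TNF, but the assay reports each relative to the references. If I imagine getting a wrong answer despite clean no-RT and no-template wells and good efficiencies, that denominator is the step none of those checks can see.

Could exposure move the references? I have no particular reason to expect PPIA to change. RPL32, however, encodes a cytoplasmic ribosomal protein, so it belongs to the very class you suppose has doubled. With PPIA steady and RPL32 doubled, their geometric mean rises by the square root of two, about 1.41. Every target is divided by that factor, which is enough both to shrink the real effect and to create a false one.

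Would anything give it away? RPL32 would come up about one cycle earlier relative to PPIA in exposed samples. With only two references, though, that disagreement would not tell me which had moved, and their average would shift by just half a cycle, which could pass for ordinary variation in input.

In unstimulated explants, I therefore expect RPS6 and RPS3 to read about 1.4-fold over vehicle, and CXCL8 and TNF about 0.71-fold. The apparent 30% fall in cytokine transcripts would be a normalisation artefact, easily mistaken for immune suppression. I would replace RPL32 with references outside the translational machinery, such as TBP and HPRT1, and check them and PPIA for stability across exposure and flagellin treatment at equal RNA input. With stable references, the two ribosomal targets should read about 2 and the two cytokines about 1.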